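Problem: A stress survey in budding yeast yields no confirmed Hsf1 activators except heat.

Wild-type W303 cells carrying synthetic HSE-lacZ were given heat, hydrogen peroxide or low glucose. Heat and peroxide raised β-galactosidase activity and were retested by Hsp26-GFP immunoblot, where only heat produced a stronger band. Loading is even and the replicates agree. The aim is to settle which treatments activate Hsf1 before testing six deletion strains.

Likely cause: The two-stage design may be removing real responses. HSE-lacZ can be sensitive to peroxide and poor at reporting glucose starvation. Hsp26-GFP and Btn2-GFP can have the opposite preference, although heat induces all three strongly. Low glucose then never reaches the blot, and peroxide reaches a blot that cannot see it. The evidence for this split is limited and varies among laboratories, so use the steps below to check it in your strains.

Remedy: Steps 3 to 5 matter most.

1. Prepare separate HSE-lacZ, Hsp26-GFP and Btn2-GFP strains in each background, placing the tags at the native loci. Measure enzyme activity per milligram of protein, and GFP bands against actin.
2. Work at OD600 0.2-0.8, since dense cultures induce poorly and stationary cells already contain much Hsp26. A 20-minute shift from 30°C to 42°C verifies heat responsiveness only.
3. Give every wild-type reporter every treatment, including those already rejected. Vary peroxide dose and time around 3 mM for 30 minutes. Follow 0.05% against 2% glucose for several hours, expecting a slight rise at best. Move mocks into fresh medium as well.
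4. Calculate fold induction as treated signal divided by matched mock signal. Pair each stress with the reporters that it induces reproducibly.
5. Drop the requirement for agreement. A single responding reporter keeps a treatment as a candidate. When none responds, record "activation not detected."
6. Mutate the heat shock elements (HSEs) in the responding promoter and look for loss of induction. Native promoters also take input from factors such as Msn2 and Yap1.
7. Assay the six deletions with the reporter paired to each stress, and show with a second stress that it still works in each mutant. Heat will not always serve, because a deletion such as sir2Δ can remove the lacZ heat response while sparing the peroxide response.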